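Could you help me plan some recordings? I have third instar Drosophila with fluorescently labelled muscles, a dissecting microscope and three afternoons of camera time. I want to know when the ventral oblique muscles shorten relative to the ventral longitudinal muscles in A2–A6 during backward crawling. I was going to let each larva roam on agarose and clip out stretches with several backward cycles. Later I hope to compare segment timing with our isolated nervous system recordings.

Make one change: tie dental floss around each larva's thorax. Roaming third instars devote under 1% of their time to backing up and rarely exceed two waves, so your afternoons would yield very few usable clips. Tied ones make backward runs, with reports putting them at 3–10 waves.

1. Separate out one filament and tie it on. As a first setting, make it press into the body without breaking the cuticle.
2. Find out how well your line responds. Film about ten larvae for 2 min apiece before, during and after tying. You want bouts of no fewer than three backward waves, and ordinary crawling on release. If that fails, try other tensions and positions on fresh larvae, and after that see whether repeated head touch works.
3. For data collection, leave the knot in place, put the larva in a dish coated with 0.8% agarose, turn the dish over and wait 30 s.
4. Record 1–2 min at 30 frames per second, with the denticle bands and your muscles visible.
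5. Mark bands A1–A8 manually. Their spacings give the contractions of A1–A7, which covers your region but excludes the thorax. Measure your muscles' lengths in the same frames and place their shortening onsets within each cycle.
6. Get segment phases from multitaper coherence with A7 at the dominant frequency. A delay in seconds is the cycle fraction multiplied by the period.

Use cycle fractions for your later comparison. Segment phases in tied larvae are not measurably different from the isolated pattern, at about a tenth of a cycle per segment, but the periods are roughly 2 s and 6 s respectively.

Whether spontaneous reversals work identically remains open, so write this up as induced backward crawling. Spend the first afternoon on the pilot and, if it succeeds, the other two on tied larvae.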